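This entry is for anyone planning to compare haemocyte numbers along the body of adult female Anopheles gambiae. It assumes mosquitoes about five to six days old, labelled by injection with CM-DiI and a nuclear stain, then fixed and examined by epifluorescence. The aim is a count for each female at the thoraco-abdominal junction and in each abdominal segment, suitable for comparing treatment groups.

1. Plan to count the junction and first segment before any dissection. Opening the thorax and abdomen can lower first-segment counts and make thoracic cells harder to see. Torn flight muscle can take up CM-DiI, which probably masks adjacent haemocytes. Cutting might also detach cells. Because some stay visible, the shortfall is easily overlooked.

2. Prepare CM-DiI and 0.75 mM Hoechst 33342 in PBS to label cells and their nuclei. The suitable CM-DiI concentration is likely 75 µM, diluted from a stock near 1 mM.

3. Inject 0.15–0.20 µl through the thoracic anepisternal cleft, and hold the live female at 27°C for 20 minutes so that the cells take up the labels.

4. Anaesthetise her on ice and inject 16% formaldehyde to fix the tissues. Remove the head, legs and wings, keeping the thorax and abdomen unopened to spare the flight muscle.

5. Mount her dorsal side up and count the junction and first segment through the cuticle at 200–400×. This reveals more first-segment cells than a dissected preparation does. Require both labels and a diameter of 9–18 µm, to exclude debris.

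6. Use the same preparation for all groups at each site. Intact imaging may miss cells, so check visibility group by group wherever pigmentation or autofluorescence could differ.

7. Use ordinary dissection for segments two to seven. Ahead of a large experiment, count about 15 females intact, then open and recount them, looking for newly stained muscle. Accept dissection if the counts hold. Run this check too if you need dissected counts near the thorax.

8. Read segment eight in either preparation, as both serve for its very sparse haemocytes.

9. Confirm that the junction and first-segment counts are recorded, since cutting cannot be undone. Only then dissect.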